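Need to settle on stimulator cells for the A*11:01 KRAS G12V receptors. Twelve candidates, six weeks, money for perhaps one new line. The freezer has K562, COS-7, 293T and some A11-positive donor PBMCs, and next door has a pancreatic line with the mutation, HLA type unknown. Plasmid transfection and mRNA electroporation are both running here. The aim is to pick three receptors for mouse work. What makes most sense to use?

Use K562 electroporated with A*11:01 and full-length KRAS G12V mRNA to rank all twelve, with COS-7 as a cross-check, then choose the final three on a tumor line with endogenous G12V. K562 has little class I of its own, and mRNA lets you lower the antigen dose until the receptors separate.

1. In week one, send next door's line for HLA typing, confirm that its mutation is G12V and test for mycoplasma. If it is A*11:01 positive with good surface expression, it's your confirmation line. Start transfecting it with a selectable A*11:01 plasmid meanwhile, since it probably won't match and a stable pool takes about three weeks.

2. In weeks two and three, screen on K562. Start with 5 µg of HLA mRNA per million cells and 5, 0.5 or 0.05 µg of KRAS mRNA. Coculture 50,000 targets overnight at 1:1 with TCR-positive cells and measure IFN-γ. Also cotransfect COS-7 with the two plasmids as a high-antigen target, since any one line may present an epitope too sparsely. Include wild-type KRAS, HLA alone, G12V without HLA and mock T cells. Deplete CD56-positive cells if NK background is high.

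3. Alongside that, titrate mutant and wild-type peptides from 1 µM to 1 pM on A11-expressing K562. Test both the 9-mer and 10-mer, since receptors differ in preference. If all receptors for one peptide are sensitive but miss KRAS-electroporated K562, suspect the target and compare them on COS-7 before dropping any. Use unpulsed A11-positive PBMCs as a first check for unwanted reactivity.

4. In weeks four and five, test the best five or six for killing and cytokine release against the pancreatic line, using two donors. If you added A11, the parental line is your negative control. That leaves week six for repeats.

Hold the money until you know whether the neighbor's line transfects and grows in mice, but decide by week two. If it looks doubtful, buy a G12V line that xenografts well, such as SW620, and add A*11:01. If K562 background remains troublesome, rank on COS-7 instead, though overexpression makes weak receptors look better.

Advance the three that best kill your intended mouse target without IFN-γ pretreatment and spare wild-type controls.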